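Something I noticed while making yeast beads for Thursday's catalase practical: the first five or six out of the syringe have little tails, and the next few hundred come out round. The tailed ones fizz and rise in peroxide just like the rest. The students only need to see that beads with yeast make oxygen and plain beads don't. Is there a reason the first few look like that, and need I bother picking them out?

You needn't pick them out. They contain the same yeast and make oxygen just as the round ones do, which is all your students need to see.

A tail forms when a drop sets in the calcium chloride before surface tension has pulled it into a sphere. At the start, you're probably still settling on a height and plunger pressure, so the first few leave as slightly stringy drops. Once the dripping is steady, they round up as they fall. If you'd like a tidier batch next time, let the first few drops fall back into the yeast mixture, then hold the tip about 10 cm above the bath.

For Thursday, keep the rinsed beads in water in the fridge and let them reach room temperature before class, since cold beads fizz more slowly. Give the plain beads their own container and spoon so that stray yeast doesn't make your controls bubble.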